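ChIP-seq is meant to show where a protein sits on DNA, by sequencing the fragments that an antibody captures. Some sites, however, yield extra DNA before capture, probably because they break up and are recovered more easily, and so show false peaks. A signal can reflect how amenable the material is as well as what it carries.

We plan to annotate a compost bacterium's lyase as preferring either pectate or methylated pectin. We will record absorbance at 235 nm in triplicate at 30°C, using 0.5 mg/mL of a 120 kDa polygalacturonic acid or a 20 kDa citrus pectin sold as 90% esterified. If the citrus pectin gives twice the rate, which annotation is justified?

The samples being contrasted are physically as well as chemically unlike, and material that is easier to process can earn a high score whatever its chemistry. Short chains may do for rate what readily recovered DNA does for read counts, giving a false annotation of "prefers methylated pectin". ChIP can be divided by an uncaptured sample, but this assay has no equivalent.

Neither annotation is yet justified. Many lyases are faster on shorter pectins, and size can be a better predictor than methylation, although causation is unproven.

1. Size each substrate by size-exclusion chromatography against pullulan, and measure methylation as methanol released per galacturonic acid.
2. Choose three similarly long pectins, near 0, 55 and 80% methylation.
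3. Assay from 0.01 to 2 mg/mL. Methylation often alters Km far more than Vmax, so a preference at one concentration may be absent or inverted at another.
4. Annotate from Km and Vmax/Km, reporting only the latter if saturation is not approached.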